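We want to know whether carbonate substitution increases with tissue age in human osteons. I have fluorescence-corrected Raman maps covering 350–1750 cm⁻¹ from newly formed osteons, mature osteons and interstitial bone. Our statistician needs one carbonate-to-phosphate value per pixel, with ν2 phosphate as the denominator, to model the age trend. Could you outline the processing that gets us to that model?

The usual route is to integrate ν2 above a straight line, but that can manufacture your trend. Organic matrix adds a shoulder at about 380–410 cm⁻¹, centred near 393 cm⁻¹. Counting it enlarges the denominator proportionally most in young, poorly mineralised osteons, so carbonate seems to rise with age. Starting the baseline on the shoulder removes true phosphate instead. Build the denominator as follows.

1. Cut out 375–500 cm⁻¹, first removing any leftover background with a line anchored at 370–378 and 495–505 cm⁻¹. Stay clear of the organic band at 520–545 cm⁻¹.
2. Fit the average spectrum with five non-negative Gaussians. Restrict one, for the matrix, to 388–397 cm⁻¹. Initialise four for phosphate at 420, 430, 450 and 460 cm⁻¹, capping their widths so they cannot cover the shoulder. Adjust these settings to suit your maps.
3. Fit every pixel, keeping centres and widths close to the average solution.
4. Calculate each phosphate area as 1.0645 × height × full width at half maximum, and divide carbonate by the total of the four. Leave the matrix component out, and give no meaning to individual phosphate components.

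Before exporting, confirm that residuals show no structure at 380–410 cm⁻¹, that different starting values give the same total, and that the matrix component follows amide III. If you can spare tissue, a hypochlorite-deproteinised piece should need just four Gaussians. An EDTA-demineralised piece, scaled to your amide III, estimates the organic signal still under the phosphate.

Send your statistician the ν1 phosphate width too, since relative ν2 area grows as crystallinity drops, although the effect is probably small within bone. Should the fits prove unstable, integrate 410–460 cm⁻¹ over the same baseline and state that some matrix bias remains. The approach rests on few specimens and lacks independent calibration, so those tissue controls are worth the effort.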